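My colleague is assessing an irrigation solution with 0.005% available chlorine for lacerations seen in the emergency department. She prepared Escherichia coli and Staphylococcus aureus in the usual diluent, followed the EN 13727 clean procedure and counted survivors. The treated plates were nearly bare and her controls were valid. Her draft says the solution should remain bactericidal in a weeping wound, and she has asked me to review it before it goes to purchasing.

Bare plates like these arise when little in the tube competes with bacteria for chlorine. The clean load offers mainly a trace of folded albumin. Acute exudate also contains degraded protein, which probably uses chlorine up more readily, and a solution this weak may lose all activity. The draft's conclusion therefore does not follow. Switching to the dirty load would not settle it, since albumin with erythrocytes can suppress killing more than exudate of similar protein content.

The essential revision is to put the inoculum in sterile peptone broth. Each litre needs 15 g casein peptone, 5 g soy peptone and 5 g sodium chloride, at pH 7.2. She should leave 1 mL of this suspension with 1 mL of 3 g/L bovine albumin for two minutes, then add 8 mL of solution. That leaves 2 g/L peptone and 0.3 g/L albumin. Samples should be neutralized after 1, 5 and 15 minutes, with both standard loads run alongside.

Support for this substitute is narrow. She can check it by replacing the albumin with pooled, sterile-filtered acute exudate and using cells in ordinary diluent.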